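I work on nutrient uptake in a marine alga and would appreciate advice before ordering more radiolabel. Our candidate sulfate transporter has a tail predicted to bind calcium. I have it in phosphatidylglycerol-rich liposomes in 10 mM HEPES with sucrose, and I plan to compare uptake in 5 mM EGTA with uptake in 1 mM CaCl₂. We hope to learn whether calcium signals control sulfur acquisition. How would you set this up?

Keep about 1.5 mM free Mg²⁺ in both arms, allowing for binding to EGTA, and include magnesium during reconstitution and washing. Your negatively charged lipids have few counter-ions in this buffer. EGTA alone could abolish uptake, apparently through membrane destabilisation, making rescue by calcium resemble signalling.

Run a tailless transporter alongside. If calcium stimulates it similarly, the tail is not responsible. If it is inactive without calcium, increase magnesium until uptake plateaus. This artefact is documented for just one carrier, so that control is your check on whether it affects yours.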